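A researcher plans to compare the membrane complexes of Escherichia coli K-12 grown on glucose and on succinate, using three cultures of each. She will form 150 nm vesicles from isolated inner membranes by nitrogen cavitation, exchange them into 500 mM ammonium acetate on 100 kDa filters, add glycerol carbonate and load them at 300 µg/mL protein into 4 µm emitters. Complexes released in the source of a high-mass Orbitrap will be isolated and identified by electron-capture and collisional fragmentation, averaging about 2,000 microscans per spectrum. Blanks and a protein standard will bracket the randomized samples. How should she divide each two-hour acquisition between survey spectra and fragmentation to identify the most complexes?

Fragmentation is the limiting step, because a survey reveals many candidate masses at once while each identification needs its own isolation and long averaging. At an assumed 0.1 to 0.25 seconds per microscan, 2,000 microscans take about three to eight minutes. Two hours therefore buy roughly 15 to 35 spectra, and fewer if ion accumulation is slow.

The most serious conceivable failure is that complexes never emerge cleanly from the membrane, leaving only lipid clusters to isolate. Release also has to continue through every long average, so it is worth asking whether the additive suits both jobs in this kind of membrane. Strong superchargers such as glycerol carbonate serve lipid-rich synthetic liposomes. An inner membrane has far less lipid per protein to disperse, so it may need less help.

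Reasoning goes no further than that. Experimental evidence, so far limited, indicates that these crowded vesicles tend to aggregate, threatening the spray, and that ordinary glycerol both steadies them and raises charge enough to free complexes. Glycerol carbonate might work too, but its staying power here is unproven.

She should replace it with 5% (v/v) glycerol in the 500 mM ammonium acetate, treating that concentration as a starting point. A spare sample split between the two additives would show which gives more resolved complexes and still sprays at two hours. With a lasting signal confirmed, each acquisition should have about 20 minutes of identical surveys and 100 of fragmentation, directed at the strongest species still unidentified.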